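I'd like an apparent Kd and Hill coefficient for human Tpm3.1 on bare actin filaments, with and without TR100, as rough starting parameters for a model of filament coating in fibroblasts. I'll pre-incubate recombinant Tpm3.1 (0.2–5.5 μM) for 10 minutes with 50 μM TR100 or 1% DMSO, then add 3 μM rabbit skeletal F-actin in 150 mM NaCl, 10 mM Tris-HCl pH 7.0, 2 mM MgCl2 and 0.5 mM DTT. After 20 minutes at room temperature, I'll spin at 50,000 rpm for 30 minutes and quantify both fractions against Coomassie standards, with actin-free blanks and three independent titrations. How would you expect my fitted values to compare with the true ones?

My first thought is the actin, since Tpm3.1 in fibroblasts sits on β- and γ-actin and you are using skeletal α-actin. To mislead you, the swap would have to change the binding surface substantially. These actins are over 90% identical, their differences are most concentrated at the N-terminus, and the charged residues that tropomyosin lies over are conserved. Cooperativity also comes largely from head-to-tail contacts between tropomyosins, which you haven't changed. I could imagine a modest affinity shift, perhaps twofold as a rough guess, but that is tolerable in a starting parameter, and both arms use the same actin.

Next, the amounts. At one dimer per six actin subunits, 3 μM actin offers about 0.5 μM of sites, so your titration runs from below capacity to roughly tenfold excess. You measure the supernatant, so you can fit bound Tpm3.1 per actin against free dimer concentration, after subtracting what pellets in the blanks. Twenty minutes should be enough for binding at these concentrations, and the spin will bring down the filaments.

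The midpoint will be better determined than the Hill coefficient, because a steep transition is defined by only a few points, so space them closely there.

I would expect your fitted values to be reasonably close to the true ones for bare filaments, with a fair comparison between TR100 and DMSO. Go ahead and use them to start the model.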